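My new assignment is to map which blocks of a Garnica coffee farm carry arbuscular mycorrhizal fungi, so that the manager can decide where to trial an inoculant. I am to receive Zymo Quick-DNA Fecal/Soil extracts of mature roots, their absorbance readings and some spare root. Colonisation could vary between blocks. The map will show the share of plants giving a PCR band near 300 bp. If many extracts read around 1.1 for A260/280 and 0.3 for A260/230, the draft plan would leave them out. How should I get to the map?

My map depends on which plants I count. Mature, colonised Garnica roots extracted with this kit give the band at those ratios, so omitting them could remove true positives and distort the ranking of blocks. I can't assume equal success in weakly colonised roots, which makes blank lanes worth interpreting carefully.

I will run each low-ratio extract neat and at 1:10, 1:50 and 1:250, with and without a spike of amplifiable target. The spike alone has to be positive and the no-template control blank.

An unspiked band near 300 bp makes that plant positive, and I will sequence one band to confirm identity. With no such band and a suppressed spike, I will clean up or re-extract, diluting further first only if 1:250 still suppresses. If only spiked tubes amplify and even neat extract causes no suppression, target is scarce or absent, so I will check colonisation and re-extract.

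I will list unresolved plants separately and calculate each block's share from all resolved plants, whatever their ratios.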